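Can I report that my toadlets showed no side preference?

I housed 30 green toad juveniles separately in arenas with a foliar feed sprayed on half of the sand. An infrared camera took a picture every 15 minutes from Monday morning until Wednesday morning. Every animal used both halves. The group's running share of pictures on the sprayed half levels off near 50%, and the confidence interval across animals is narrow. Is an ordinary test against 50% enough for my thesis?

Most people would start with one percentage per toadlet and a Wilcoxon signed-rank test against 50%, and that is the right choice here. Leave out pictures in which the animal sits in a strip along the dividing line. Divide its sprayed-side count by its total count on the two sides, multiply by 100, and test those 30 numbers.

An even split is misleading when it comes from only the first hour or so. Some animals have not moved by then, and others have yet to pick somewhere to rest, so marked avoidance can be missed entirely. Monday morning to Wednesday morning gives you two complete days and nights, however. Your animals also sampled both surfaces, and the estimate has stopped drifting. The gaps between pictures are of little concern, because sparse scoring barely shifts average occupancy over such a span.

Go ahead and give the median, interval and test result. If the test is not significant, say that no avoidance was detected over 48 hours, and use the interval to show how large an effect remains plausible for that period on sprayed sand.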